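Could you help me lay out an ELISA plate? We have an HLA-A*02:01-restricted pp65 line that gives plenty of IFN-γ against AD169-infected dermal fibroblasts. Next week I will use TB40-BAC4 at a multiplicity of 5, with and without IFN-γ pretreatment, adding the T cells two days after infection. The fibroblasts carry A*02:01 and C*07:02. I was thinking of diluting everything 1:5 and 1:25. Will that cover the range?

Run the TB40-BAC4 supernatants neat, because they may contain no more IFN-γ than your uninfected controls, even in the pretreated arm. Save the dilutions for positive controls.

AD169 is a poor guide to the range. Its heavy pp65 load probably allows presentation before evasion takes hold. With a smaller supply, US11 seems enough to hide this epitope at two days, although TB40-BAC4 has no US2, US3 or US6.

Give plate space to uninfected, peptide-loaded and AD169-infected cells from your dermal line. Also test the TB40-BAC4 targets with an HLA-C*07:02-restricted IE-1 clone, as that allotype largely resists US11. Strengthen this control with 300 U/mL IFN-γ for 72 hours before infection, and wash before co-culture.

Calculate (infected − uninfected) / (peptide-loaded − uninfected). A pp65 value near zero, with working peptide and HLA-C controls, indicates poor presentation of that epitope. If both effectors see only peptide, stain for IE-1.

The evidence for this loss is narrow, and other labs do detect pp65 responses, including in continuous co-culture with engineered cells. Check your system by changing timing, dose and effectors one at a time.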